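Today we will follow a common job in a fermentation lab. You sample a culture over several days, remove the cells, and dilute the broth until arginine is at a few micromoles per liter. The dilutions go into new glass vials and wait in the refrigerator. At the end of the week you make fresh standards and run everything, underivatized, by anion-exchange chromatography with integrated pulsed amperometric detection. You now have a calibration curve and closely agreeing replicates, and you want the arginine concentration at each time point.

Read those areas straight off the curve and you will probably overstate arginine, especially in the oldest and most dilute samples. You might have expected a loss by adsorption. But unwashed glass gives a peak of its own, even with pure water, and arginine is so weakly retained that the two are integrated together. Expect roughly half a micromole per liter of apparent arginine at first, and two to three after a cold week. Fresh standards cannot cancel that growth, and replicates all share it.

So your first and most important step is to test the container. Put pure water in each vial type, and inject it both fresh and after your longest holding time. Convert the peak at arginine's position to a concentration, b. For a true concentration C in the vial, the percent bias is about 100 × b/C, so staying under 5% requires C above 20b. You need your own b because the evidence behind my figures is thin and the substance is unidentified.

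Second, use polypropylene for samples, standards, and blanks. A slight, steady negative signal there is no cause for alarm. If you must use glass, soak it in detergent for 12 hours, rinse it thoroughly with pure water, and dry it at 80 °C. That cleans up fresh blanks, but you must check stored ones yourself.

Third, dilute into your verified range, perhaps 1.5–30 µmol/L with a quadratic fit. Repeat standards regularly, since electrode response declines within days.

Fourth, run uninoculated medium alone and spiked at three levels, looking for 90–110% recovery.

Finally, confirm any peak in that medium with an independent separation, such as reversed phase with a gradient of 0.4% heptafluorobutyric acid and acetonitrile and charged aerosol detection, which needs at least about 10 µmol/L. Some media contain real arginine, while others contain an impostor. Do not subtract the impostor as a constant, because cells appear to consume it.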